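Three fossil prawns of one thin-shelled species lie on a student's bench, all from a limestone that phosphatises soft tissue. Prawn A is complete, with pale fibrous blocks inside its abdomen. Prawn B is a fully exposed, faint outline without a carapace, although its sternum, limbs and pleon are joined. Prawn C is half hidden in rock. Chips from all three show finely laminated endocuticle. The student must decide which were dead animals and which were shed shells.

Question 1. What do the chips allow the student to conclude?

They justify only "indeterminate". Decapods resorb inner cuticle before shedding, so intact lamination has been taken to mark carcasses in thick-shelled lobsters. Thin-shelled prawn moults, however, can retain it down to the fine inner laminae, which rules out even the label "probable carcass". The evidence is scanty, and the idea that lightly calcified animals resorb less is untested. She can check the feature in her species by examining specimens classified on independent grounds.

Question 2. What should she examine instead?

Muscle matters most. She first establishes whether comparable prawns from the same beds routinely preserve it, since its absence is meaningful only then. She next searches each body in visible light and 365 nm ultraviolet, remembering that muscle and cuticle both glow.

For an apparently empty body, she records emission spectra from several spots of about one square millimetre through a 410 nm long-pass filter. She divides each by its maximum and compares it with known muscle and cuticle from this limestone. Muscle may add a broad band at 500–700 nm, but her own references must confirm that.

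Finally she examines disarticulation. Losing the carapace while everything else stays joined suggests moulting, whereas decay typically loosens the carapace and then parts the whole cephalothorax from the pleon. Exposed corpses can lose carapaces too, so she needs signs of quiet water and rapid covering by sediment or microbial mats.

Question 3. How should she label the three prawns?

A is a carcass if its blocks prove to be muscle. B is a moult if muscle is expected and every spot matches cuticle, with its missing carapace adding confidence. C remains indeterminate unless muscle turns up, because hidden parts cannot be shown to be empty. She records the evidence beside each label. If muscle were rare in these beds, B would rest on disarticulation and burial conditions alone, and might have to stay unassigned.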